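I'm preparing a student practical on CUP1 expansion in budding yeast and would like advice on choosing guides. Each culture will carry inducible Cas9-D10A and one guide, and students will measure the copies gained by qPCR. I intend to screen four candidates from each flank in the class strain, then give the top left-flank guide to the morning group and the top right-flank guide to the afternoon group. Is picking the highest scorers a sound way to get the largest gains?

Yes, pick the highest scorers. Solo rankings can mislead when two guides nick opposite flanks in the same cell. In that arrangement at native CUP1, two strong guides can be outpaced by a strong guide with a weaker partner. Your cultures each contain one guide, so the left and right guides never meet, and the screen measures exactly what the students will use.

Grow triplicate cultures of the class strain for each candidate, plus a non-targeting control. Take a starting sample, induce for the period you plan to use in class, and record cell densities at every dilution so that you can count generations. Measure CUP1 by qPCR against a single-copy reference, then divide the copies gained by the generations elapsed. The control will show how much the reading moves without a targeted nick.

There is no need to make guide combinations or reserve weaker candidates. Give the morning group the fastest left-flank guide and the afternoon group the fastest right-flank guide, as you planned.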